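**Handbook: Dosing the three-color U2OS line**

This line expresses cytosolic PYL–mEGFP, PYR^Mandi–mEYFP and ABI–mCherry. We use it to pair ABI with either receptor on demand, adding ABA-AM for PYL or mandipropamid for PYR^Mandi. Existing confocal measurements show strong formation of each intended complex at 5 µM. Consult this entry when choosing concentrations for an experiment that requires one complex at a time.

1. Measure both complexes after each drug at 5 µM. Despite its engineering, PYR^Mandi can respond weakly to ABA-AM, even with PYL competing. Checking intended pairs alone misses this.
2. Lower ABA-AM, trying 200 nM first. The leak depends on dose and should fall below 10% there.
3. Set mandipropamid by the binding you need, because it does not detectably activate PYL.
4. Remeasure both complexes at your chosen doses. These starting values rest on limited COS-7 evidence, and PYL must still bind enough ABI in our line.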